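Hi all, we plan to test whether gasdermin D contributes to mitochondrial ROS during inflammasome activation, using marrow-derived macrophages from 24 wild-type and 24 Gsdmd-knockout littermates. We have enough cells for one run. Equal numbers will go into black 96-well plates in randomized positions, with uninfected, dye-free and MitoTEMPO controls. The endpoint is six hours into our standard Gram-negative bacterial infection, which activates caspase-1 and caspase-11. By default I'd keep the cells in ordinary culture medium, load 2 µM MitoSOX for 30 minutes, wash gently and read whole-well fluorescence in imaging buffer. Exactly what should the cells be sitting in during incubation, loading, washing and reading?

Whole-well fluorescence depends on how many cells remain and how much dye they hold, as well as on mitochondrial oxidation. The wells start with equal numbers, but six hours of caspase-1 and caspase-11 activation will probably rupture many wild-type macrophages while largely sparing the knockouts. Ruptured cells lose contents and can wash away, so unequal survival could hide or reverse a real ROS difference. Randomization handles position, dye-free wells handle autofluorescence, and MitoTEMPO tests oxidant dependence, but none corrects this loss. Normalizing afterwards cannot recover the most affected cells either.

The medium therefore needs to limit rupture while leaving gasdermin D active. Caspase inhibitors or disulfiram would suppress the process under study. Glycine at about 5 mM inhibits terminal membrane rupture while allowing gasdermin pores to form, and ordinary media contain only about 0.1 to 0.4 mM. Its protection is reversible, so a glycine-free wash or reading buffer could release the lysis that had been held back. Glycine can also influence glutathione synthesis and macrophage activation, but giving it to both genotypes and all controls makes that a smaller concern than selective cell loss.

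Protected cells still have pores and can depolarize, which alters MitoSOX uptake, and oxidized dye can brighten by binding nuclear DNA. Glycine therefore cannot guarantee that the signal is mitochondrial, and with only one run this needs checking on the same plates.

The cells should sit in 5 mM added glycine throughout, in every well: in culture medium from the start of infection, in warm HBSS with calcium and magnesium during the 30-minute loading with 2 µM MitoSOX, in the same HBSS for every wash, and in phenol-red-free imaging buffer for reading. Image the wells immediately afterwards to check cell retention and dye location. Without glycine, there is a serious risk of measuring lysis in place of ROS. With it, that risk is much lower, although a predominantly nuclear signal should not be read as mitochondrial ROS.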